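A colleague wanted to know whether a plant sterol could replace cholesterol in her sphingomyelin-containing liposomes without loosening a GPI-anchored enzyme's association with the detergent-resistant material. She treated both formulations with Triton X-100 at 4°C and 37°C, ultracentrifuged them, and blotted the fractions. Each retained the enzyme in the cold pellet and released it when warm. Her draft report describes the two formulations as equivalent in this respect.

Bands like these arise because detergent dissolves some of the membrane, leaving protein in the resistant remainder to sediment. How much resists depends strongly on temperature. Chilling can keep even a marginally associated enzyme in the pellet, and warming can release a tightly associated one. Quite different formulations could therefore produce her matching blots.

The report needs a comparison near the onset of release. She should locate that point by extracting the cholesterol liposomes over a range of temperatures. The suggestion of 20°C rests on sparse evidence from cells, so her liposomes may need another value.

Having fixed the temperature and incubation time, she should extract at least three independent batches of each formulation in a controlled block, with matched detergent-to-lipid ratios. The cold and warm samples remain useful controls. She should then divide pellet by supernatant intensity after background subtraction and compare formulations by Welch's t-test.

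Extra release from the plant-sterol liposomes at the intermediate temperature alone would mean that association survives the substitution but is weaker.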